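Yeast engineered to destroy a tagged protein on receiving auxin can make the auxin receptor from the very strong TDH3 promoter. Yet this can leave more target behind than a moderate promoter does, possibly because surplus receptors hold the target and the disposal machinery separately instead of joining them.

DNA origami, a particle folded from a long strand, resists serum enzymes better when the strand contains some sulfur-modified nucleotides. With heavy substitution the strand is still made, but the particles misfold and degrade, perhaps because pairing weakens.

The mechanisms differ, but in both cases extra driving force costs useful product.

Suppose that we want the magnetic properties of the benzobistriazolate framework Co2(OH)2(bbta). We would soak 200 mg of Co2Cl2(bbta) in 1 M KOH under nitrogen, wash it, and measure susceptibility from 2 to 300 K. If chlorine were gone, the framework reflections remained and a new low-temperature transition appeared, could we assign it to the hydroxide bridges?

Here too the driving agent is supplied at high strength, and it may do more than its intended job. Hydroxide corresponds to the receptor or the modified nucleotide, and chloride loss, like successful strand synthesis, says little about final quality. KOH can generate significant Co(OH)2 beside the framework, probably by pulling cobalt off the linker. That impurity orders magnetically at low temperature, so we could credit the framework with another solid's transition.

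Simply using less reagent is an imperfect fix, because exchange consumes hydroxide. A weak base keeps its concentration low while replenishing it. Laboratories differ on the KOH problem, so check before assigning anything.

1. Soak the desolvated chloride in 200 mL of 1 M aqueous ammonia for 24 hours at room temperature.
2. Filter, and repeat twice with fresh solution.
3. Soak in water for three days, changing it daily, then rinse with methanol and activate under vacuum at 160 °C for 12 hours.
4. Check chlorine and CHN composition, and look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation, before measuring susceptibility.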